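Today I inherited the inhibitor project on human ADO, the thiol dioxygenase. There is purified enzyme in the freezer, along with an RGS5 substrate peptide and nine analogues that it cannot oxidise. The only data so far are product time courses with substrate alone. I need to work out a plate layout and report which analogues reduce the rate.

Each rate will reflect both competition for the active site and whatever the enzyme encountered beforehand. Its plant relative PCO4 can run several times faster after sitting with unreactive mimics, which disguises inhibition even against matched vehicle. I don't know whether ADO does this, so I'll try a few analogues both ways, delivered with substrate or preincubated for six minutes. I'll divide each rate by its own vehicle rate. If preincubation gives higher ratios, I'll screen by simultaneous addition and study preincubation separately. If the orders agree, preincubating is fine.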